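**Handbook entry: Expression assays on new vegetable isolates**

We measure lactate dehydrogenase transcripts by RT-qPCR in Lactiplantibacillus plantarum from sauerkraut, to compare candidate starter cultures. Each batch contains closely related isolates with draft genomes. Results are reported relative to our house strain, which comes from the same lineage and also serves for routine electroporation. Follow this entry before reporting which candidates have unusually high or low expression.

Bacteria with identical promoters can express a gene differently when their restriction-modification systems methylate different sites. These systems also block transformation, so convenient strains may be exceptions. In group B Streptococcus, BM110 lacks the SagCOH1II system of roughly 90% of its CC17 relatives and consequently expresses less nanR.

1. Compare intact restriction-modification genes in the house strain and candidates, because relatedness does not guarantee shared carriage. Matching active systems rule out this bias.
2. Digest genomic DNA with an enzyme blocked by the relevant methylation, because genes can be inactive. Carrier DNA should survive.
3. Search immediately upstream of the target for the recognition motif. A site makes an effect plausible, although most sites change nothing.
4. Run cDNA dilutions from a carrier and a noncarrier, because neither direction nor size transfers between species. An F-fold increase lowers Cq by log2(F) at full efficiency.
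5. Keep both controls on every plate and group normalized results by carriage, with isolates as replicates. This reveals whether the house strain is itself the unusual one.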